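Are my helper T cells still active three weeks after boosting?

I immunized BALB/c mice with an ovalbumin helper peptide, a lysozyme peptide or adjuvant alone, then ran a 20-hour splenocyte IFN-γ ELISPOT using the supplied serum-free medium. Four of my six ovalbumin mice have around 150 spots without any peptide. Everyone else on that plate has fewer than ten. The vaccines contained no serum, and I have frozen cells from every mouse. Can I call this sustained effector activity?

Not yet, because your medium could be stimulating those cells. Serum-free products can still contain protein, and the reaction can be confined to some mice given one immunogen. Neither your clean groups nor your serum-free vaccines rule it out.

Thaw cells from all three groups and run each mouse in both the supplied medium and plain RPMI. You need the supplied medium again because thawing alone might lower background. Supplement the RPMI only with 2 mM glutamine, 0.1 mM nonessential amino acids, and normal pyruvate and pen-strep. Use the assigned medium for resuspension and peptide dilution too. Set up no-peptide, irrelevant-peptide and matching-peptide wells, using 400,000 cells and 20 µg/mL peptide, for your usual 20 hours.

If those spots return in the supplied medium but vanish in RPMI, while matching minus no-peptide counts hold up, call them medium-dependent and switch everyone to RPMI. If everything vanishes, check viability and a positive control. If background stays in both, your idea gains plausibility without being proved. The evidence behind this is slim, so let your own comparison decide.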